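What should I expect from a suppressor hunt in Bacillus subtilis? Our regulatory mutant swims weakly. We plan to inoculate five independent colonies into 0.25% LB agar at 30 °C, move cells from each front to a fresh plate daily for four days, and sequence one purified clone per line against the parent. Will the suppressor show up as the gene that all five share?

Best answer: Repeatedly keeping the leaders would put pressure on a perfectly healthy strain too. Such a scheme enriches anything that helps performance, whether or not it touches your defect, and repetition across lines can't tell you which kind of help you found.

Your shared gene could therefore be a general aid to spreading, wrongly assigned to your regulator, while the real suppressors appear once each and get discarded. In Listeria, a few days in soft agar can select flagellar switch mutations even in wild type, probably for this reason. For Bacillus, treat it as a suspicion to test.

Carry at least two independent wild-type lines through identical transfers, and sequence their final clones and their ancestor. Compare newly mutated genes, since exact substitutions may differ. Anything hit in both backgrounds is probably adaptation to your plates. Sort what remains by pathway, and rebuild candidates from the pathway on which your mutant lines converge.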